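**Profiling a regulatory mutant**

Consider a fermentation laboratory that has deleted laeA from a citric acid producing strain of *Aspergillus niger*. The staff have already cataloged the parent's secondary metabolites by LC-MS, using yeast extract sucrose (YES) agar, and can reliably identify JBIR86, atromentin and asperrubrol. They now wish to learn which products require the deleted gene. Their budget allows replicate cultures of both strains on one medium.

The laboratory should switch to Czapek yeast autolysate (CYA) agar. Although YES is well suited to cataloging, it allows these three compounds to form without LaeA and so masks the effect of the deletion. On CYA their production requires the regulator, and the parent's repertoire is only slightly smaller. Grow the strains side by side for seven days at 25 °C in darkness, extract agar plugs identically, and compare peak areas. State each conclusion as applying to CYA, because a regulator can be essential on one medium and dispensable on another.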